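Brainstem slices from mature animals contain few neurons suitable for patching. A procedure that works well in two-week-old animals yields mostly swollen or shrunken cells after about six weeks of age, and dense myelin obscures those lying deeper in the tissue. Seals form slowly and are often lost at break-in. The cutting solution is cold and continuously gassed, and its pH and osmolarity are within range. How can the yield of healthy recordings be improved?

The likeliest cause is damage during cutting and early recovery, which mature neurons tolerate poorly. Difficult seals usually follow from this. In order of priority:

1. Use protective recovery. Perfuse the deeply anaesthetised animal transcardially with cold, gassed NMDG solution containing 20 mM HEPES, 0.5 mM calcium, 10 mM magnesium, 5 mM ascorbate and 3 mM pyruvate. Cut in this, recover in it at 32–34°C for 10–12 minutes, then hold for an hour in room-temperature HEPES aCSF. Time the warm step carefully, as overexposure harms cells.

2. Reduce mechanical damage. Cut the cranial nerves before lifting the brainstem. Use a fresh blade, minimise vertical vibration and advance at 0.03–0.05 mm/s, because myelin drags.

3. Improve visibility. Cut at 200–250 µm and use infrared DIC or oblique illumination to find smooth cells 30–50 µm deep.

4. Keep the tip clean. Approach between fibre bundles with positive pressure and a 3–5 MΩ pipette, then break in with brief suction.

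Compare healthy cells per field after each change. Poor slices from the outset suggest dissection or cutting damage, whereas later decline suggests recovery or holding conditions. If NMDG disappoints, try cutting at about 34°C in standard or sucrose aCSF, which suits some heavily myelinated regions.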